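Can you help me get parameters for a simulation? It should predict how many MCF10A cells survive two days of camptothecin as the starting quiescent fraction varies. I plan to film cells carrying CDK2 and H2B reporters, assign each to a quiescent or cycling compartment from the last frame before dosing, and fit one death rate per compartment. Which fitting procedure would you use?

Your model has no route from cycling to quiescent after dosing. Genotoxic stress rapidly sends many MCF10A cells along that route, so your "cycling" death rate would blend two different populations.

Collect frames every 12 minutes from 16–24 hours before camptothecin through both treatment days, and measure cytoplasmic/nuclear reporter signal throughout. Mark conversion where activity slips below 0.6 without mitosis, or daughters keep to 0.5 or less from 3 hours after anaphase. End a lineage when its last cell dies.

Inspect Kaplan–Meier curves for already quiescent, converting and persistently cycling lineages. Persistent ones survive worst, but they also absorb every death that precedes conversion, which may overstate the converters' benefit. Classify survivors at a fixed time and compare later deaths, giving converters a lower death rate only if their advantage remains. Cross-check with p21 knockouts against wild type in drug and vehicle, expecting substantially poorer knockout survival in drug.

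Then fit three compartments with a cycling-to-converted transition, estimating each rate as events divided by the lineage-hours actually spent in that state.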